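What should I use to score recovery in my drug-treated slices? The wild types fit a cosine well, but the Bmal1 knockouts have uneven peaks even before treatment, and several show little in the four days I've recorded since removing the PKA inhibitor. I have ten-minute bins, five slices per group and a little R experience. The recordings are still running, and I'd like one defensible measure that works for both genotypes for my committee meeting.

Use the amplitude of the detrended signal, measured as its root mean square (RMS), and score each slice as the ratio of post-washout to pretreatment RMS. It assumes no regular period, so it suits both genotypes, whereas a cosine fit penalises the knockouts even before treatment.

Do a second washout before the final scoring. After days in H-89, Bmal1 knockout SCN slices usually stay arrhythmic until a second medium change, even though the drug is reversible and wild types restart at once. The cause is unknown, and other PKA inhibitors may differ. Around day seven, move every group's inserts into fresh drug-free medium, record for at least another week, and score each washout separately.

Subtract a centred 24-hour running mean and smooth over about two hours, processing each recording stage separately. In R, zoo::rollmean handles both steps, with windows of 145 and 13 bins, and sqrt(mean(x^2, na.rm = TRUE)) gives the score. Use equal windows of about four days, excluding the first 24 hours after each medium change so that a washout bump doesn't count as recovery. Detrending also costs you the last 12 hours.

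Plot every slice's ratio beside the raw traces, and compare log ratios between groups with Welch's t-test and a confidence interval, using animals as replicates. Vehicle slices, if you have them, show how much decline is normal.

RMS also counts noise, so calculate it during drug treatment as a reference, and check whether low scores simply track dimmer slices. If the committee asks whether repeated peaks returned, add a peak count with a fixed prominence threshold. Keep the flat slices in, stating how many washouts they had, and call first-washout scores provisional.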